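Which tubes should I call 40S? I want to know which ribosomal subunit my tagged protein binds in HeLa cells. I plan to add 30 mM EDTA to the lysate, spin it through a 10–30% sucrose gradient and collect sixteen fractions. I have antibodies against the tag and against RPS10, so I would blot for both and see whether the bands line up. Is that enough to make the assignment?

Find the 40S fractions by their 18S rRNA, extracting RNA and protein from all sixteen tubes, top included. In HeLa lysate treated this way, RPS10 is undetectable in the 40S peak and runs near the top, so your plan would label the wrong tubes. Locate the 60S by 28S rRNA, and map a matched untreated gradient separately, because dissociated subunits sediment more slowly. If your protein moves to the top, it may still be a subunit binder, since RPS10 does the same. Compare your tag with the rRNA, and accept only markers that follow it.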